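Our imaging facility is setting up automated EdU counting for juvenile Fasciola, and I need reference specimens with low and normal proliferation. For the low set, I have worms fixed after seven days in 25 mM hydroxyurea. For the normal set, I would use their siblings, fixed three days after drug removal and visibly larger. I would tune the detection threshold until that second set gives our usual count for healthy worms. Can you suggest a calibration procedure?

That calibration would teach the software to count background as nuclei. Growth can resume after this treatment without proliferation recovering, so your "normal" set may hold roughly a seventh of the labelled nuclei you assume.

Use age-matched untreated worms as the normal reference, with identical EdU schedules, and tune the threshold against manual counts. Treat the washout worms as probably still low. Evidence here is limited, so check by giving separate washout and untreated worms a final 24-hour pulse. Call any regimen reversible only once that labelling returns.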